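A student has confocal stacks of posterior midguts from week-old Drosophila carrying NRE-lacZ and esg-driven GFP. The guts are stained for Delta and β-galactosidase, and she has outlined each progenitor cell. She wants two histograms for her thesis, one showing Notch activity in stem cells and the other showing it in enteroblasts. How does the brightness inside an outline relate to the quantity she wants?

A cell's brightness can be written as I = R + B + S, where R comes from its own reporter, B is background and S is spillover from neighbours.

Only R carries information about that cell's Notch activity, and it depends on the construct. With NRE-lacZ, R is large in enteroblasts but effectively zero in stem cells, despite their low, real activity. Her stem cell histogram would thus show B + S, which longer exposure also amplifies.

It follows that she must first change the construct. E(spl)mβ-lacZ generally yields a small, detectable R in stem cells and a much larger one in enteroblasts. Since both express it, Delta and GFP must supply cell identity.

Eroding the three-dimensional outlines reduces S, and reporter-free guts provide B. This gives:

R ≈ cell mean − median of reporter-free cells of the same type.

Finally, expression alone does not prove Notch dependence. Adult-restricted Notch RNAi should push stem cell R towards zero. Because knockdown also removes enteroblasts, and hence S, she should verify that normal stem cells without bright neighbours carry signal. She can then plot both distributions, unthresholded, beside the controls.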